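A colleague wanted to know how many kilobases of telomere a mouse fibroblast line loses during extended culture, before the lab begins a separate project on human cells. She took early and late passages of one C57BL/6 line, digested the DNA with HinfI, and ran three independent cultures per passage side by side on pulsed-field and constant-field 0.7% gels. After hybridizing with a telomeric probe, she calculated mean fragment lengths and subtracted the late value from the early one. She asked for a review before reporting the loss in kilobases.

Her subtraction is the right analysis. Mouse HinfI fragments include roughly 10 kb of subtelomeric DNA, which matters when someone wants an absolute repeat length or a comparison with human fragments, which include only a few kilobases. In those cases, the offset must be estimated, by regressing mean length on telomeric signal across equally loaded lanes, and then removed.

Here, every sample comes from one line cut with one enzyme, and the answer is a difference in kilobases. Both passages carry the same offset, so it cancels. She can finish in the usual way.

1. Confirm that the DNA was intact before digestion and that the digests went to completion.

2. Subtract background from each lane, and use that gel's size markers to convert position to length.

3. Calculate each mean as M = ΣODᵢ/Σ(ODᵢ/Lᵢ), where ODᵢ is the intensity at length Lᵢ. Apply the same rules for setting lane boundaries throughout.

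4. Inspect the late passages on the constant-field gel. Pulsed-field analysis can miss fragments below about 5 kb, which would make the loss look smaller than it is.

5. For each culture, subtract the late mean from the early mean, taking both from a gel that captures both smears.

6. Report the average difference and its uncertainty across the independent cultures, along with the strain, the enzyme and the raw means, labeled as terminal restriction fragment lengths.

A calibration series would add nothing to this answer, because subtracting the same number from both means leaves their difference unchanged. The later human project has no bearing on it either, since no human value enters the calculation. Once the routine gel checks are satisfied, she should report the loss as she planned.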